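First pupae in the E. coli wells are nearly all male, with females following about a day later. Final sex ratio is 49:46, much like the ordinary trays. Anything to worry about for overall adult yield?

No, that's normal. Male mosquitoes develop faster and usually pupate about a day ahead of females. Your 49:46 is effectively an even ratio and matches the ordinary trays, so there is no sign that you are losing either sex.

For yield, the number to use is adults emerged divided by larvae set up. If those 95 came from one 96-well plate, you could hardly do better, and anything above about 80% is generally healthy.

Just keep collecting until the last larvae have pupated, since stopping early would mostly cost you females, and allow another two to three days for emergence. If you need age-matched adults of both sexes, set up two batches a day apart. When comparing treatments, record pupation time by sex so that a chance excess of males doesn't look like faster development.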